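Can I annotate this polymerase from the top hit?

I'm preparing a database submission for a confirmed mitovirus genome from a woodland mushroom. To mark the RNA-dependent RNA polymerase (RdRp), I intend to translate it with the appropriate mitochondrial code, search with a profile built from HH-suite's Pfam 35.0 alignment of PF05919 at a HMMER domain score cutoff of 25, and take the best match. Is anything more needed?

No, that will do. Extra work is needed when this profile is used at that cutoff to trawl large databases of uncharacterized proteins. There, most hits resemble reverse transcriptases (RTs), and each has to be compared against both RT and RdRp before being called viral.

You are searching a confirmed mitovirus genome, which encodes no RT, so there is none for the profile to pick up. Run the search as you describe and annotate the open reading frame containing the best hit as the polymerase.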